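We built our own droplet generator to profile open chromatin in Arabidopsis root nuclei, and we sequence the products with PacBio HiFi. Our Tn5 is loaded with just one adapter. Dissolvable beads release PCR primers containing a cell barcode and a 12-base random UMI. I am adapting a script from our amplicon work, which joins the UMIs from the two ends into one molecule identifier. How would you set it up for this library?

Joining the UMIs is standard when each end is labeled independently, but yours will usually be the same UMI twice. A single adapter leaves complementary ends on every strand, which probably anneal and let the strand copy its own tag. This depends on adapter design, so it should hold for plants and for your instruments. The rough expectation of 80% comes from mammalian cells on another device, and your primer concentration, fragment lengths and cycling may move it.

Have the script reverse-complement one tag, reconcile the cell barcodes and set aside unresolved pairs. Next, compare within-read UMI edit distances with those from UMIs shuffled within each cell. HiFi accuracy should give a sharp peak at zero. Set the cutoff beyond its small shoulder, where few shuffled pairs qualify, and let only those matched copies correct each other.

Matched reads are ordinary products, so keep them alongside unmatched and single-tag reads. Check that their UMIs are varied and their inserts map once. Then identify molecules by cell barcode and insertion coordinates, because renewed priming could split one fragment across several joined identifiers.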